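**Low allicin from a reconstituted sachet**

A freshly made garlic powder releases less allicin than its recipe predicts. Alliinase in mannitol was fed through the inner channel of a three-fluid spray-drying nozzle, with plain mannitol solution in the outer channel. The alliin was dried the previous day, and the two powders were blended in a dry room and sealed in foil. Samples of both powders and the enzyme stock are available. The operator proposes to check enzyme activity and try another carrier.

An allicin reading reflects both how much alliin reaches the assay and how much active enzyme is there to convert it. A shortage of either lowers the result.

When both reactants are sprayed in the same droplet, alliin can be consumed during drying, probably by diffusing toward enzyme in the wet core. That is the reason for feeding alliin inside and enzyme outside in a co-dried product. Here the outer feed held only carrier, and the reactants first met as dry powders. They could not have reacted in the dryer, so there is no such loss for a channel swap to prevent. Go ahead with the operator's plan.

1. Calculate the maximum yield as 0.46 mg of allicin per mg of alliin in the sample.
2. Dissolve some blend, allow an hour for conversion, and assay it. Add fresh alliinase and assay again after another hour. A rise shows that active enzyme was limiting.
3. Measure the activities of the dried enzyme and its stock with excess alliin, using equal amounts of protein. Divide the first by the second to find the fraction retained.
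4. If retention is poor, replace mannitol with 3% maltodextrin. Mannitol can cost about half the activity, whereas maltodextrin preserves nearly all of it under mild conditions. Use a 120 °C inlet and hold the outlet at or below 50 °C.
5. Check the blend proportions. Aim for an enzyme-to-alliin mass ratio near 1:10, adjusted for the preparation's activity. Much more enzyme is unlikely to help.
6. If fresh enzyme made no difference, check the alliin powder's content, the weighing, and the uniformity of mixing. Inspect the seals too, because moisture can start the reaction in a finished blend.
7. Prepare a corrected blend, repeat the one-hour assay, and store it sealed and dry.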